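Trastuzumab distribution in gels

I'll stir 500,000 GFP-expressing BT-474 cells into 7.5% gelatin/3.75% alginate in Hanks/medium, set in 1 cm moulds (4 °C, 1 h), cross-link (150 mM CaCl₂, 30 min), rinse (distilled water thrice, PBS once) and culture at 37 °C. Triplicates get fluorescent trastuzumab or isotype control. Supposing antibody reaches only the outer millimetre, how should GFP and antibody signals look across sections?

Let's walk the cells through the preparation and ask whether it could kill them. Gelatin and alginate in Hanks/medium are gentle, and an hour at 4 °C is usually tolerated. The calcium chloride is roughly 400 mOsm, so it is moderately hypertonic as well as calcium-rich, but exposure is short and alginate binds calcium as it enters. Distilled water would damage bare cells, yet brief rinses barely dilute the salts inside a centimetre of gel. PBS may leave a little calcium phosphate at the surface. We might lose some cells near the edge, but we would need widespread death to erase the GFP pattern, and that is unlikely.

Next we warm the gel. Gelatin melts and partly leaches out at 37 °C, so could the cells move? Calcium penetrates on the scale of millimetres in 30 minutes and continues inward afterwards. The centre may be softer, but the alginate should hold the cells, and one PBS rinse will not strip enough calcium to undo it.

Could the centre go dark from lack of oxygen? We have roughly 0.5 to 1 million cells per millilitre, hundreds of times fewer than in a tumour. That should give us an oxygen gradient, but a dead core is unlikely during short culture.

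We should therefore see scattered GFP-positive cells or small clusters across the whole section. Trastuzumab should outline the membranes of these HER2-rich cells in the outer millimetre along exposed surfaces, leaving a core about 8 mm across with GFP but no antibody. The isotype gels should show the same GFP distribution with no membrane rings, and at most a faint peripheral haze after washing. Green cells in the unstained core tell us that cells are present there and that the antibody has not reached them.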